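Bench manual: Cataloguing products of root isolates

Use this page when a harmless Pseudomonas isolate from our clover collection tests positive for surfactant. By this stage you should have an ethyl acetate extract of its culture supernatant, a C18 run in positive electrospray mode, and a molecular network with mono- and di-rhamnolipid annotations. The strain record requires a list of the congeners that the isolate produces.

1. Overlay traces for same-chain pairs 146.0579 Da apart. The source can apparently add rhamnose, creating di-rhamnolipid ions that even enter networks.

2. Accept both only if they peak separately, because genuine di-rhamnolipids normally elute earlier.

3. If a weak heavier ion coelutes exactly, provisionally record the mono-rhamnolipid and a suspected artifact. Assuming a heavier parent could erase the true product.

4. Run both standards to verify separation and identity, since sugar loss also occurs. Addition rests on sparse evidence, so check whether pure mono-rhamnolipid at your sample's concentration gives the heavier ion.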